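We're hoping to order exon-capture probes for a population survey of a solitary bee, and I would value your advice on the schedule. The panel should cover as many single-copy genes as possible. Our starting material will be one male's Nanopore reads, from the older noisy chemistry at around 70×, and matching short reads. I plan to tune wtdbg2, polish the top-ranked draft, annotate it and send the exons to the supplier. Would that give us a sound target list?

Allow time to compare drafts before you annotate, because a gene absent from the reference gets no probes. In wtdbg2, ordinary and homopolymer-compressed k-mers can recover different genes and leave different breaks, even when the scores look alike. That behavior is known from one aphid, so regard it as a possibility to test in your bee.

Start by making both drafts, with `-x ont -p 0 -k 17 -L 15000` and `-x ont -p 19 -k 0 -L 15000`. Work out how much coverage remains in reads of at least 15 kb, and relax `-L` if it is too thin. Add a Flye run, which might prove the best reference on its own.

Then make the comparison that matters most for your panel. Match the BUSCO results by identifier and note the genes that only the lower-ranked run recovers. Align the two drafts to separate true absences from genes that BUSCO simply failed to detect. Look also for places where the lower-ranked run connects contigs that the leader leaves apart, especially within genes. You can set it aside if it offers no sequence or connections.

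Should it offer either, merge with quickmerge, supplying the more complete assembly as query. Try `-ml 10000` with `-l` close to the second assembly's N50 initially.

For a fair contest, finish the merged and best single assemblies identically. One suitable schedule is Racon three times with long reads, Pilon three times with short reads, and Purge Haplotigs with coverage-appropriate cutoffs. Review anything it removes carefully, since a haploid male has no alternative haplotypes.

Before selecting targets, examine duplicated BUSCOs and short-read k-mer copy numbers. Artificial duplicates could make your single-copy filter reject good genes. Require long-read support across new joins as well, because N50 rises whether a join is right or wrong.

Order probes from the merge if it retains its advantage after polishing and passes both checks. If it doesn't, design the panel from the best single assembly.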